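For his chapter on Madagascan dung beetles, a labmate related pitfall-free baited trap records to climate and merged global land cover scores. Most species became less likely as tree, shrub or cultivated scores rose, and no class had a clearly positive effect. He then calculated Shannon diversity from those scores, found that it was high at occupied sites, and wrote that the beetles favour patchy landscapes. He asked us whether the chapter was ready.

It needs another check, and the Shannon index cannot supply it. Merged scores partly record how consistently the original maps classified a pixel. When those maps contradict one another, no class dominates and diversity goes up. His negative responses and his apparent confirmation could therefore both come from classification uncertainty.

We recommend that he find the largest score in every pixel, searching all terrestrial classes whether or not they entered the models, and ignoring open water. He should lay this certainty map beside each beetle's suitability map, then see whether occupied sites have lower values than background sites.

If they do, he can report an association with uncertainly classified land, but should remove the statements about patchiness and any about avoidance. True patchwork, vegetation that matches no category and simple mislabelling would all leave that signature. Vegetation notes from the traps, or detailed aerial photographs, could tell them apart. How much this problem biases models has not been established, so that independent look matters. If occupied sites instead have high certainty, this explanation loses force.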